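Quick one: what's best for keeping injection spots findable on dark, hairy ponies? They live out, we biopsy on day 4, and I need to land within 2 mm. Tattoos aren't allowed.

Clip a small patch for each site and mark it with a white or yellow oil-based paint marker. The clipped patch will survive any weather, while the paint gives you the precision.

Clip squares of about 4 cm with a number 40 blade a day or two ahead, high on the neck but clear of the mane and any rug. Degrease with alcohol and let the skin dry. After injecting, put four dots around the site, each 10 mm from its centre, so that lines between opposite dots cross at your target and the paint stays out of the biopsy. For intradermal injections, centre on the bleb, which lies a few millimetres beyond the needle hole. Let the paint dry before turnout, then check daily and touch up as needed.

As a backup, lay clear acetate over each patch and trace its corners, the dots and the injection point, then punch a hole at that point and take a photograph with a ruler. If nobody can check daily, also shave two narrow guide lines at right angles, aimed at the site, since these cannot wash off.

Neck skin shifts by well over 2 mm with posture, so on day 4 find and dot the centre with the pony standing as it was for injection, before sedation drops its head or local anaesthetic distorts the skin.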